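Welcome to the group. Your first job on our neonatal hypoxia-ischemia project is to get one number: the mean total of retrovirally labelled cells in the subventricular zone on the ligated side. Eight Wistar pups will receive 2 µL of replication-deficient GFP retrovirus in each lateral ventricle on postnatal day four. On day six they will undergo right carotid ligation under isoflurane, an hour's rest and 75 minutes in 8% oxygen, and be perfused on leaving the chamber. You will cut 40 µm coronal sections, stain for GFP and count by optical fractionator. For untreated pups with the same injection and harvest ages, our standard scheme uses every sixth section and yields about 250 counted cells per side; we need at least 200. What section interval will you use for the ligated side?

The standard scheme yields about 250 cells against a requirement of 200, so every sixth section remains adequate unless the ligated side has lost more than about 20% of its countable cells. Hypoxia-ischemia can deplete the subventricular zone, which makes denser sampling tempting.

The timing argues against that loss. Perfusion comes about two and a quarter hours after ligation, and ligation alone causes little ischemia in rat pups, so the damaging period is essentially the final 75 minutes. Cell death and clearance develop mainly over many hours to days. Even cells that are fatally injured should mostly still be present, and changes in proliferation or migration will have had little time to alter the total. Labelling takes place during the two days before surgery, just as in the untreated pups, whose injection and harvest ages match.

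Cells could be present but harder to detect. However, GFP is a stable protein, so a brief halt in synthesis should barely reduce it, and antibody staining does not depend on the oxygen needed to mature its fluorophore. Early swelling could spread the cells apart, but the fractionator samples a known fraction of the whole structure, so the expected count is unchanged at the same sampling fractions. Injection success will vary among pups, but that is equally true of the standard preparation, and counting more sections would not remove that variation from the mean of eight.

The untreated yield should therefore transfer well to this harvest, with roughly 250 cells counted on the ligated side. The interval will be every sixth section, or 240 µm, from a random start, and confidence in that choice is high.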